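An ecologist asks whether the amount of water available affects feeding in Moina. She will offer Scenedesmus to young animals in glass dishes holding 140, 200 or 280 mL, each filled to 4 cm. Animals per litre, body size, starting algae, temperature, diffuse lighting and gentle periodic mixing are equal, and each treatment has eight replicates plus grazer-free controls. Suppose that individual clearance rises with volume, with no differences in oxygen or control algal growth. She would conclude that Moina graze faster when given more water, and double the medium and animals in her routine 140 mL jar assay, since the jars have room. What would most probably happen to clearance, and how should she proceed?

Crowding and food supply cannot readily explain the result, because equal animals per litre gives each individual the same water and starting algae. Oxygen and algal growth did not differ, body size was matched, and equal depth and mixing should make settling similar. The rise in clearance is therefore probably real.

What an animal could sense is less obvious, since Moina has no evident way to measure total volume. At 4 cm depth, the dishes must widen from about 6.7 to 9.4 cm as volume doubles. Side wall area per millilitre consequently falls by about 30%. Animals that meet walls less often may spend less time turning or lingering at edges and more time feeding effectively. Volume and width changed together in every replicate, and grazer-free controls cannot separate them.

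Topping up the routine jar makes a different change. Assuming straight sides, depth doubles while width, distance to the wall and side wall area per millilitre stay the same. The likeliest benefit of the larger dishes is thus absent. There is relatively less bottom and surface, but the experiment held those ratios constant and says nothing about their effects. A deeper column also gives animals gathering near the surface more opportunity to become separated from Scenedesmus sinking between mixings.

Individual clearance will most probably fail to rise in the fuller jar, and it could fall. The lack of the expected gain is a firmer prediction than either a decline or the wall mechanism itself. She should report that clearance increased in wider dishes at constant depth and keep her routine assay at 140 mL for now. Before changing it, she should compare that jar with the same jar at 280 mL and a wider vessel holding 280 mL at the original depth, all at equal animal density.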